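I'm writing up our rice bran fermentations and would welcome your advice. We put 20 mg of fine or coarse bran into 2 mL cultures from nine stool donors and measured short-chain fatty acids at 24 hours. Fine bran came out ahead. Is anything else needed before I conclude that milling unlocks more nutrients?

First find out what size does when the particles supply no nutrients. Glass beads alone can increase acid production slightly, fine more than coarse, even after a full day in 5% glucose, so your conclusion may overcredit nutrition.

Using your nine donors, test washed beads matching both fractions at several loads up to 500 mg. Give these and the bead-free controls 5% glucose, since carbon-starved tubes could look falsely negative. Compare fine-minus-coarse differences for beads and bran at comparable surface area, treating subtraction as approximate. The literature is inconsistent, so verify this locally.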